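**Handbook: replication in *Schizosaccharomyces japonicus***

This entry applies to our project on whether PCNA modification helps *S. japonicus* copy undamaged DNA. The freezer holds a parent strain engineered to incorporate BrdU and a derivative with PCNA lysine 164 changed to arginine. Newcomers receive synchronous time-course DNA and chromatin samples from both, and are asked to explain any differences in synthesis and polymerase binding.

1. **Build ligase deletions before interpreting anything.** Make rad18Δ, pli1Δ and rad18Δ K164R. This matters most, because *S. pombe* K164R behaves as a partly disabled protein. Eliminating the ubiquitin ligase Rad18 fails to recreate its slow bulk replication, and eliminating Rad18 or the SUMO ligase Pli1 fails to recreate its low DNA-bound Polε.

2. **Measure BrdU uptake and bound Polε in all five strains.** Other labs' experience is mixed, so establish the pattern in our species. Record entry and progression separately, since a late start can resemble slow synthesis.

3. **Confirm ubiquitylation status in denaturing extracts.** Native preparations lose the modification.

4. **Classify each phenotype.** Accept ubiquitylation as the cause only when rad18Δ and K164R share it and the double is no more severe, as expected for one pathway. Log K164R-only defects as allele effects, and continue mainly with rad18Δ.

5. **Calculate global progress, G.** Divide each dot-blot signal by the signal once replication is complete. This puts strains with different timing on one scale.

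6. **Map local replication.** Sequence BrdU immunoprecipitates and divide depth-normalised counts by unreplicated input in roughly 300 bp bins. Multiply by G, then divide by the bin's fully replicated value. Totals alone can hide regional delays.

7. **Compare at matching G.** Fit a cumulative normal curve to each bin and read it at 0.25, 0.5 and 0.75. If the *S. pombe* pattern holds, rad18Δ will lag in late stretches between origins but not at early origins. Check origin usage in hydroxyurea, because altered firing also changes profiles.

8. **Seek independent support.** Look for reduced chromatin PCNA in late S phase and more single-stranded gaps by S1 digestion.

9. **State the limits.** Single deletions leave redundant or other modifications possible, and the reason for K164R's weakness is unknown. Retention of PCNA to help Polδ complete Okazaki fragments is still a model.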